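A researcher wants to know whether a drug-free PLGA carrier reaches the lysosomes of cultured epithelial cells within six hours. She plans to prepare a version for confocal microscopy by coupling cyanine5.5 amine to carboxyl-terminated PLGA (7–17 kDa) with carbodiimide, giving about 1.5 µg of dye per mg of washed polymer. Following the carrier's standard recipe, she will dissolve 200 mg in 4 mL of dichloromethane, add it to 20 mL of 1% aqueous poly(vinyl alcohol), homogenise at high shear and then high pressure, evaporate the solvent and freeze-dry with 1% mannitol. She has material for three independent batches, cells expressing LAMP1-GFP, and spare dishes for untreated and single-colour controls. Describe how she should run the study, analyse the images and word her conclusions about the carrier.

The microscope sees only dye, so I need to follow it from coupling to image. First it consumes carboxyl ends, which could alter particle charge or size. But 1.5 µg per mg is roughly 2 nmol of dye against 60–140 nmol of chains, so only about 1–4% of ends are modified. A substantial shift would need far more, especially under a poly(vinyl alcohol) coating.

Could the dye then travel separately? Free cyanine amine could stain cell compartments, but the polymer is washed, the amide bond is stable, and labelled chains should stay in the dichloromethane droplets as they harden. PLGA hydrolysis over six hours should release little. I would expect a minor contribution, which she can confirm by incubating particles in medium, pelleting them and applying the supernatant to cells.

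Could freeze-drying leave much of the dose in aggregates too large to enter? Mannitol can crystallise, but poly(vinyl alcohol) aids redispersion, and the real carrier undergoes the same process. Comparing size and zeta potential with unlabelled carrier after reconstitution covers this.

I would therefore go ahead as planned. She should dose cells with each of the three batches, wash, and collect live confocal stacks at about one, three and six hours, setting background and bleed-through with the untreated and single-colour dishes. I would segment cells and LAMP1 compartments in three dimensions, including the lumens inside GFP rings, and exclude surface-bound particles. She can then report, per batch, the fraction of intracellular Cy5.5 signal in those compartments against a spatially randomised baseline. If enrichment is clear, she can write that "the Cy5.5-labelled carrier reached LAMP1-positive late endosomes and lysosomes within six hours" and reasonably extend this to the unlabelled carrier, without claiming that the particles remain intact.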